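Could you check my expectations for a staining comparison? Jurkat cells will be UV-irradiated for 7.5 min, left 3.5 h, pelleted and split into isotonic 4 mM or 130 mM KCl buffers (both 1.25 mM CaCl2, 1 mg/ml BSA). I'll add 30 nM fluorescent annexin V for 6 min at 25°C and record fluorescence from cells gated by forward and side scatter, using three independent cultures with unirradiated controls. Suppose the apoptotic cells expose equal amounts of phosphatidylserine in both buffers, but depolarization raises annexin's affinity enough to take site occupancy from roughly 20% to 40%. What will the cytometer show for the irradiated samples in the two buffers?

Bound annexin is proportional to the number of sites times their occupancy, so with equal phosphatidylserine exposure, going from 20% to 40% should roughly double the specific fluorescence of each apoptotic cell.

Non-specific uptake by dying cells could compress that difference if it made up much of the signal. However, six minutes at 25°C allows little endocytosis, and a cell's volume of 30 nM annexin holds only roughly 20,000 molecules, whereas an apoptotic cell typically offers millions of binding sites. At 3.5 hours, most apoptotic cells should still have intact membranes, and your scatter gate will remove debris and many disintegrating cells. Both aliquots also come from the same pellet, so they start with the same proportion of leaky cells.

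Your expectation holds. The irradiated samples should show a dim population and an annexin-positive one, with the positive peak about twice as bright in 130 mM KCl after background subtraction, a shift of about 0.3 log units. The percentage positive should change little, because the same cells are binding more annexin.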